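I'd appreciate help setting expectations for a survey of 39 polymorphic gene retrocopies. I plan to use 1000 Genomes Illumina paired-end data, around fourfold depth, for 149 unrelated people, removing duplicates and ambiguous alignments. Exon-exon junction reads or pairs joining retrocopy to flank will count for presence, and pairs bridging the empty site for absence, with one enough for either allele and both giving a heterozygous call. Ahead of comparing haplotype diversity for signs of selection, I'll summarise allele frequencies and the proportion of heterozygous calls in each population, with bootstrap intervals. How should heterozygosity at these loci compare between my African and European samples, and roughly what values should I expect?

A heterozygous call requires sampling both chromosomes, each covered only about twofold. However, pairs can straddle a breakpoint without either read crossing it, and presence can register at two flanks and several exon junctions. With roughly two to four informative fragments per allele, you would recover about 75–96% of heterozygotes. That leaves useful genotypes, although the rest will look homozygous, more often in short-insert libraries. Erasing a 20% African excess would need a systematic gap, such as two informative fragments per allele against three, so compare bridging coverage between populations and downsample if needed.

Junction reads also respond to any spliced copy of the gene. If another retrocopy supplied them, someone lacking your insertion would look heterozygous. Removing ambiguous alignments should limit this, and affected loci would stand out through near-universal heterozygosity without flank support.

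Finally, these 39 loci are already known to vary. Discovery mainly in Europeans would favour variants common there and could flatten the difference, whereas mixed discovery should preserve its direction.

I would expect modestly higher heterozygosity in Africans, reflecting the out-of-Africa bottleneck. As rough estimates, expect heterozygous calls at 0.15–0.25 of genotypes in Africans and 0.10–0.20 in Europeans, lower if many insertions are rare, and both somewhat below the true values. With only 39 loci, intervals bootstrapped over loci may well overlap. An African excess is the neutral expectation, so it would not itself suggest selection. Use genotype likelihoods for the haplotype comparison, since missed heterozygotes matter more there.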